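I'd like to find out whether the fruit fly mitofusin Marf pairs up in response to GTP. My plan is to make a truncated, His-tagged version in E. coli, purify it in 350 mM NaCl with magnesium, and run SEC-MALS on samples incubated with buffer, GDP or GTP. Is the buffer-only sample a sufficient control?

It is sufficient only if that protein is empty. Under similar conditions, truncated human MFN2 brings nucleotide along from the bacteria and is mostly paired before the assay begins, which conceals its response to GTP. Its dimers survive hydrolysis, likely delaying an already slow GDP exchange. Truncated human MFN1 is fine with routine purification, so Marf needs its own test.

Denature a measured amount of your normal preparation and compare the released material with GDP and GTP standards by HPLC at 254 nm. Run an untreated sample on SEC-MALS too, remembering that a monomer can still contain GDP.

If nucleotide turns up, start with the human MFN2 remedy. Carry out lysis and the whole nickel step in 1 M NaCl at pH 7.5, then dialyze overnight against 800 mM NaCl. Exclude magnesium throughout, including tag cleavage, and supply 5 mM MgCl₂ only at gel filtration. Retest to see whether Marf responds.

Run your three incubations on whichever preparation proves empty and monomeric, keeping your current buffers if they pass.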